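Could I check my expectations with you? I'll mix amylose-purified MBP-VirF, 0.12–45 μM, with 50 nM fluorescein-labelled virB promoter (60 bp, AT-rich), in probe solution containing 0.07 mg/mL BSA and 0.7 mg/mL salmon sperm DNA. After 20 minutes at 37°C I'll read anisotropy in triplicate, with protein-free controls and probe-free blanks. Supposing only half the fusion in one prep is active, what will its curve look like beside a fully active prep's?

The relative amounts set the shape of the curve. The probe is at 50 nM, so it binds a negligible share of the protein once the titration reaches micromolar levels. Salmon sperm DNA at 0.7 mg/mL supplies roughly 1 mM base pairs, against 3 μM in the probe. This carrier may sequester protein and weaken the apparent affinity, but it does so identically for both preps at equal active concentration. Twenty minutes should be ample for equilibration at micromolar affinity.

Nonspecific sticking could matter if the inactive half contributed signal. However, the roughly 350-fold excess of carrier strongly suppresses indiscriminate binding to the probe. Binding to fluorescein itself would need a dissociation constant of roughly a few hundred micromolar or tighter to show at the top concentrations, and there is no particular reason to expect that of an MBP fusion. Likewise, 45 μM fusion is only about 3 mg/mL, which raises viscosity by roughly one percent, while the probe-free blanks correct for scatter.

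The half-active prep should therefore give the same curve shifted twofold to the right, or 0.3 units on a logarithmic axis, with the same baseline, steepness and eventual plateau. Its apparent Kd, expressed as total protein, will double. The plateau is not halved, because enough active protein can still occupy all the probe. Its reading at 45 μM should match the fully active prep's at 22.5 μM, so it may finish somewhat lower if the titration stops short of saturation.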